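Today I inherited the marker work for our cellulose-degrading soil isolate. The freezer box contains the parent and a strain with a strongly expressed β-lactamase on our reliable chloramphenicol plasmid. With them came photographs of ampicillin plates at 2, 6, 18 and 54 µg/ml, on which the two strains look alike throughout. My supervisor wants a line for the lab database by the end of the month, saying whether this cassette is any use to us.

I am tempted to write "no," but what do the photographs cover? They show one antibiotic, on agar, at widely spaced doses. The enzyme should also attack carbenicillin, and protection in liquid can differ from protection on plates. For now I can only write "no advantage on ampicillin agar at these doses; carbenicillin and broth untested."

So carbenicillin goes on the order first. It is more stable, although I can't assume that will make it work here. I'll give each drug its own series of 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with the two strains sharing each plate, then repeat everything in tubes. Reusing the old spacing would be risky, as a window under twofold could hide between neighbouring doses.

I need two readings per series: where the parent first stops entirely, and where the marked strain last grows. If they drop out together, I'll fill in the gap underneath.

Thick streaks may flatter the cassette, so any candidate dose gets a real transformation, a no-DNA plate and colony PCR. The database will get four verdicts, one per drug and medium.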